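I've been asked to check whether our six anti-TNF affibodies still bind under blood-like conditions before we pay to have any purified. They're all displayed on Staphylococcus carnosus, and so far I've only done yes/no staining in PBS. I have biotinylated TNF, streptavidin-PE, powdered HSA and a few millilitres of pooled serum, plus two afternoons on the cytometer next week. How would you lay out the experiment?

I'd use the first afternoon to titrate all six in buffer and in physiological HSA, and the second to test them in serum. That separates albumin interference from other serum effects and conserves your serum.

1. Prepare PBS with 0.1% HSA as the reference and PBS with 40 mg/mL HSA as the test. Check the pH after dissolving, and filter both. Grow a strain displaying an unrelated affibody, or no affibody, as your negative control. If available, run an unrelated TNF binder that doesn't bind albumin as a positive control throughout.

2. On the first afternoon, test each strain in both buffers at 0, 1, 5, 25 and 100 nM TNF, making 80 wells with both controls. Use about a million cells in 100 µL for an hour at 37 °C with mixing. Preincubate TNF in each medium for 30 minutes. The lowest points may be depleted, so treat these as comparisons rather than Kd measurements.

3. Wash twice in ice-cold reference buffer, stain with SA-PE at about 2 µg/mL for 20 minutes on ice, then wash and read. Keep serum out of this step because it contains biotin.

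4. On the second afternoon, compare reference buffer with 90% serum, spun to clear it. Use no TNF, a roughly half-saturating concentration and a high one, in duplicate. At 50 µL per well with half as many cells, you'll need about 2 mL of serum.

5. Subtract the matching no-TNF median and express each signal as a percentage of that day's buffer value. The half-saturating point matters most, since saturation can hide lost affinity. This much albumin may raise binders' signals while negatives stay flat, masking a partial loss. That isn't certain for TNF, so compare each percentage with the positive control's in the same medium, or failing that with the other five. Read a shared rise as retained binding rather than improved affinity.

Check whether your vector includes the albumin-binding protein commonly used in S. carnosus display. If so, HSA and serum will occupy it, so labelled HSA won't report display in those samples. Measure display on a separate aliquot in PBS.

I'd purify the best two or three that combine strong binding with a serum percentage at least roughly half that of the positive control, or of the group median without one. If all six drop together, suspect albumin crowding that tag, or serum antibodies coating the bacteria, and test one purified affibody before rejecting the set.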